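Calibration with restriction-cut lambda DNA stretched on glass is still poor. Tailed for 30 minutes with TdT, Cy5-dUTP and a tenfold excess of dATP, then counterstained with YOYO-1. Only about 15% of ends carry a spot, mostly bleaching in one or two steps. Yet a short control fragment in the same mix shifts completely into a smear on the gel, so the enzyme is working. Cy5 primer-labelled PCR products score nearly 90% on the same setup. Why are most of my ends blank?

Most likely your ends are tailed, but the tails contain no dye. TdT generally takes dATP more readily than bulky Cy5-dUTP, so a tenfold excess and only 30 minutes can leave very little label. The smear only proves extension, whereas one or two bleaching steps fit sparse incorporation. Your PCR control largely clears the imaging.

Run the tailed control beside a known amount of Cy5 PCR product and scan for Cy5 before staining. A weak signal per molecule confirms it. Then put the dye in excess and give it longer, starting with 50 µM Cy5-dUTP and 10 µM dATP for 12 hours at 37°C in the dark. That is a fixed-cell recipe for another dye, so vary the time and dATP, including zero, until the labelled fraction levels off while a no-TdT control stays low. Remove free dye before stretching. Expect shorter tails but more labelled ends. You could also hybridise Cy5 oligo-dT to your existing tails.

If the tailed control is bright, suspect the lambda ends. TdT prefers 3′ overhangs to blunt or recessed ends, so compare a PstI digest, after heating to 65°C for five minutes and chilling to separate the cohesive ends.

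Breakage after labelling also creates blank ends, and shows up as unexpectedly short molecules. Use wide-bore tips, score only full-length fragments, and image Cy5 first, since exciting YOYO-1 cuts DNA.

If you just need a dependable standard, fill in an EcoRI or HindIII digest with exo-minus Klenow, using Cy5-dUTP in place of dTTP. That gives a small, defined number of dyes per end, though it won't calibrate TdT efficiency.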